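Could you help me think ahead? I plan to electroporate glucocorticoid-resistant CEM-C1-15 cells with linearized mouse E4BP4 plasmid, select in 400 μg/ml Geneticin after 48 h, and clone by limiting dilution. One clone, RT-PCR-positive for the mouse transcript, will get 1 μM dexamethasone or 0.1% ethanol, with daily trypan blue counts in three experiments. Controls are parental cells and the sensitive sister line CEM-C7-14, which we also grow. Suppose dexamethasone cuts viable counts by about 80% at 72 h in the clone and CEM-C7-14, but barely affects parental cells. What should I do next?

Repeat the assay in several independent E4BP4 clones alongside empty-vector clones, confirming E4BP4 protein and measuring apoptosis with annexin V. Your result would suggest restored sensitivity, and agreement across clones would tie it to the transgene.

Could the clone be a stray CEM-C7-14 cell? That is unlikely. The parental culture's resistance means sensitive cells could be at most a small minority, and neither Geneticin nor limiting dilution should particularly favour them. Untransfected cells introduced later would die in Geneticin and lack the mouse transcript. If the additional E4BP4 clones respond while vector clones stay resistant, move on to mechanism, starting with BIM induction.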